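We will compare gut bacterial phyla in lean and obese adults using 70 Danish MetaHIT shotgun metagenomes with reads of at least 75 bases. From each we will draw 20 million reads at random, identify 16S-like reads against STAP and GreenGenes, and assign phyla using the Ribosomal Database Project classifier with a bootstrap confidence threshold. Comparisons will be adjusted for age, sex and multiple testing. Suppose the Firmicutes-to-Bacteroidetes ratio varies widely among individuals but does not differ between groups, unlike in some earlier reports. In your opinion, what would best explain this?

Your measurement starts losing material before sequencing. Stool underrepresents mucosal bacteria, extraction leaves some tough Firmicutes unbroken, and the recovered genomes contribute different numbers of 16S copies. These effects can shift the ratio considerably, but under a common protocol they should shift both groups similarly. To erase a real difference, they would have to vary with obesity in the opposite direction, and there is little reason to expect that.

Random subsampling preserves proportions, and the 16S search then sets aside nearly everything. If roughly 0.1% of reads are 16S, you keep about 20,000 per person. Even a few thousand classified reads would make counting error small beside the variation between people.

At classification, a 75-base fragment could be unassigned, misassigned or not really 16S. Fragments from conserved regions will often fail the bootstrap threshold and drop out. Protein-coding fragments are unlikely to pass both a 16S similarity search and confident classification, and confident confusion between two such distant phyla should be uncommon. These errors would need to be extensive or group-specific to flatten a substantial difference, whereas they are probably minor and shared.

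The final comparison is limited more by having 70 people. With similar group sizes and an illustrative standard deviation of one in the natural log ratio, your 95% interval would extend roughly 1.6-fold either way. A modest difference could escape you, but a severalfold one should not.

I think the best explanation is that the ratio has no strong, consistent relationship with obesity in these adults. Diet, transit time and individual history vary widely, and each phylum pools organisms with very different metabolism. Earlier positive reports could reflect small samples, different populations and diets, or differences in methods. I would report the null result with its confidence interval and look next at species and gene functions.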